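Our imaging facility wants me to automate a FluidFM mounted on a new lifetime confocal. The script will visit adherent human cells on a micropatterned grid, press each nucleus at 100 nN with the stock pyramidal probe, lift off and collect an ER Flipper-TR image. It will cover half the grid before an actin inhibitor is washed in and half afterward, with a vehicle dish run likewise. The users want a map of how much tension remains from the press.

Each image in this design comes after two mechanical events, the tip going in and the tip coming out. With a pyramid, both appear to add stress, so lifetime climbs during the press and again after lift-off in the envelope, ER and contact site. My map would show the two together while claiming to show what remained from the first. Coating the tip won't prevent this.

The decision that matters most comes before any code. I'll mount a sharpened cylinder with a 1 µm aperture and 50° bevel. Lifetime should then stay flat or ease down on exit. It loads the contact site more and the ER less, probably by displacing less volume, and may reveal an inhibitor effect that the stock probe would conceal. Anyone needing pyramids gets a cylinder run of similar stiffness too.

Setup starts with a force series at an approach speed of 1 µm/s. I anticipate puncture near 10–50 nN for the cylinder, perhaps with an envelope lifetime dip, and 50–100 nN for the pyramid, perhaps without. I'll log 150 nN as penetrating.

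The script will lock hold duration and retraction speed. It will acquire 18–40 second frames before contact, throughout the hold and straight after lift-off, then return about five minutes later.

The analysis will segment the three regions and run a two-exponential reconvolution, holding the short component fixed within each image and saving the long one. Each cell and region gets two outputs: indented minus baseline, and first after lift-off minus last in contact. A positive second output will block the passive relaxation fit.

I'll reserve grid positions for untouched cells and cells kept indented for the same total time, since a real withdrawal response must exceed their drift and creep. The maps will be labeled as lifetime, because lipid packing can change for other reasons. With so little evidence across instruments, I'll measure the rise's size and duration here before automating anything.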